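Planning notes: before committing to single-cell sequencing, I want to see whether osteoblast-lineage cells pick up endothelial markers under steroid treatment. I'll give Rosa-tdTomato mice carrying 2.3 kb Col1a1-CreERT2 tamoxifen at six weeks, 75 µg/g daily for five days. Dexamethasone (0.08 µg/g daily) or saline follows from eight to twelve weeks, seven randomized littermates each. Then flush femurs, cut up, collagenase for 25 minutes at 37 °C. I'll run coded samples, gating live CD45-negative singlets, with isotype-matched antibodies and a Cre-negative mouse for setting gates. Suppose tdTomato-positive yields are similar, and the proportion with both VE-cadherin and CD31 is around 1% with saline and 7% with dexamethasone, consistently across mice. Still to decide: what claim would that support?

Picture an osteoblast that switches on tdTomato at six weeks. It has about nine days for tamoxifen to decline, then four weeks of steroid, during which it may become quiescent, become embedded or die. If it survives, it stays red whatever happens to Col1a1. Could selective survival simply enrich a rare population that was already double-positive? Going from 1% to 7% would require losing roughly six-sevenths of the other red cells, which your similar yields argue against.

At harvest, the cell loses its circulation, is flushed past, and spends 25 minutes in warm collagenase before staining. It will turn on stress genes, but that is very little time to make and display two endothelial proteins, particularly if subsequent waits are on ice. Digestion is more likely to trim existing epitopes in both arms. Its surface phenotype should therefore largely reflect its state in the mouse, although the stress response will matter for sequencing.

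The cell may also leave the bone with an endothelial neighbour or membrane fragment attached, which neither isotypes nor the Cre-negative mouse would reveal. Your singlet gate removes most pairs, and CD45 exclusion removes macrophages carrying red debris. Residual events could explain much of the 1% baseline, but would have to rise about sevenfold with treatment in identically processed samples to explain the result. That is the less likely reading, and imaging some sorted cells would check it.

You could claim that dexamethasone increases the proportion of recovered Col1a1-lineage-labelled, CD45-negative cells displaying both CD31 and VE-cadherin from about 1% to 7%. This is consistent with osteoblast-lineage cells acquiring endothelial markers and justifies the sequencing. It does not yet establish endothelial identity or vessel formation, so use the sequencing to ask whether these cells carry a broader endothelial programme and retain osteoblast transcripts.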